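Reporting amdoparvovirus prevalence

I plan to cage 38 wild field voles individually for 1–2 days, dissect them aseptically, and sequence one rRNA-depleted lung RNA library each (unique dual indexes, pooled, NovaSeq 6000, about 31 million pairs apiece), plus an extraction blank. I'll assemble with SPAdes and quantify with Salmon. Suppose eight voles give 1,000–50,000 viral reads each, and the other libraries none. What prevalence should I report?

Each vole has its own library, so the estimate is the number of positive animals divided by 38, provided that the eight positives are separate infections.

Could the weaker positives be spillover from the stronger ones? To produce 1,000 reads, the strongest library would have to pass about 2% of its viral reads to a single recipient. With unique dual indexes, a read that swaps one index is discarded, and the remaining misassignment is roughly 0.01% or less. Even if all eight libraries held 50,000 viral reads, that would misplace only a few dozen across the whole pool. Carryover during dissection or extraction would also tend to leave a trail of low counts. Here, 30 voles and the extraction blank have none, while every positive has at least 1,000. Cross-contamination is not a credible explanation for that pattern, and all eight should count.

Individual housing for only a day or two also means that these infections can be taken as acquired in the wild. The proportion is 8/38, or 21.1%, and the Wilson 95% confidence interval is approximately 11–36%. Give the tissue, sequencing depth and range of viral counts alongside it, so readers know what was measured.

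You can report: "Amdoparvovirus RNA was detected in the lungs of 8 of 38 field voles, a prevalence of 21% (95% CI 11–36%). At about 31 million read pairs per library, positive animals yielded 1,000–50,000 viral reads each, with none in the remaining animals or the extraction blank."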